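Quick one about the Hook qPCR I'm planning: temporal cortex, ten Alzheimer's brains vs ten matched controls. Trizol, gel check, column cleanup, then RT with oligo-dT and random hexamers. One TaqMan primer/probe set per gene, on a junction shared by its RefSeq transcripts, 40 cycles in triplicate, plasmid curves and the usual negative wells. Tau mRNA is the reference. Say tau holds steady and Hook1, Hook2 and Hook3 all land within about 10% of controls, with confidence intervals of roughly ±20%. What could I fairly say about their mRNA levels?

Each Hook transcript is spliced while its cell is alive, decays somewhat during the postmortem wait, and is protected once Trizol inactivates the RNases. Decay would mislead only if it affected Hook and tau differently, and did so unequally between groups. Matching, the gel check and random hexamers, which copy fragments lacking a poly(A) tail, make a large bias unlikely.

A transcript spliced without the assayed junction would go uncounted. However, that junction is shared by the gene's RefSeq transcripts, so hiding a substantial change would require an abundant unannotated isoform that also differs with disease. Nothing here suggests one.

A transcript from a neuron lost years earlier never reaches the tube. Because tau is mainly neuronal, normalising to it partly offsets that loss, and its steadiness gives no sign of a shifting reference.

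The fair statement is that Hook1, Hook2 and Hook3 mRNA levels, relative to tau, show no detectable difference in Alzheimer's temporal cortex. The intervals argue against changes beyond roughly 20–30%, depending on each estimate, while smaller changes remain possible. This applies to pooled transcripts in bulk tissue and leaves isoform proportions and protein levels open.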